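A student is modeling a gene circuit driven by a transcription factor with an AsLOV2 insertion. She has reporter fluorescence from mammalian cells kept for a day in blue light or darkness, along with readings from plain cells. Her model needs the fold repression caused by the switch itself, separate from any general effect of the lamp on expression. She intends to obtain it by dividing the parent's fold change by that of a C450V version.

Each reading is autofluorescence, B, plus reporter accumulated over the day. Suppose light divides that accumulation by S through the switch and by G through general effects. Then:

R = (dark − B)/(light − B) = S × G.

A control sharing G gives Rc = Sc × G, so R/Rc = S/Sc. Her division recovers S only when Sc equals one.

Removing Cys450 doesn't guarantee that, possibly because flavin photoreduction still signals. With day-long exposure, Sc can be around twenty, making a switch of over a hundredfold appear less than tenfold. I532E/A536E can leak similarly.

She should therefore use Q513L (full-length phototropin numbering), which disrupts transmission to the Jα helix. Evidence for this is narrow and laboratories disagree, so she must test Sc herself:

1. Measure parent, Q513L and the factor lacking AsLOV2, lit and unlit, under her actual exposure.
2. Estimate G from the insert-free factor's ratio.
3. Confirm that Q513L's ratio and G are both near one, and that Q513L's output resembles the dark parent's, excluding dead protein.
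4. Enter S = R(parent)/R(Q513L) in the model.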